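Whatever can happen in two ways may go on happening when one is disabled. A fragment of the protein Alix, for example, grips its viral partner Gag at two sites. A mutation breaks one grip, but the proteins still come out of a cell extract together, so the damage goes unnoticed. In any such system, each connection needs its own test.

**Exercise**

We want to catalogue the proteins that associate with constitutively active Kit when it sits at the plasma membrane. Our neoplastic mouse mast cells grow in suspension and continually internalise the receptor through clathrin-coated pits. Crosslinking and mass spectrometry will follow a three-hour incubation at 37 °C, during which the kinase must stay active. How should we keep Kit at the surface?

**Solution**

The tempting answer closes the one known entrance, but another could sustain uptake, just as the second grip sustains binding. For Kit, that alternative is probably raft-dependent uptake. Unlike the spare grip, it also seems to hasten destruction, so partners could be missed for lack of bait.

Blocking clathrin alone can therefore deplete the receptor that you meant to retain. Add 50 µM Pitstop 2 against clathrin together with 1 µg/mL filipin against rafts, for the full three hours. Because laboratories report mixed results, first compare this mixture with vehicle and each single drug. Proceed to crosslinking only when staining shows surface Kit and a blot shows an undiminished mature band at about 160 kDa.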